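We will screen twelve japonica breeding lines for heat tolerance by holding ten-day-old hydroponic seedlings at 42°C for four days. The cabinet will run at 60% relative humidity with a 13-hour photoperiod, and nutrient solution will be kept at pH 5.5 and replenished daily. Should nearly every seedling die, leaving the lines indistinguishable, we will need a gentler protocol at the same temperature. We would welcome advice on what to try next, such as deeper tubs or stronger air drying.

Both fallbacks assume that a plentiful supply makes evaporation harmless. Evaporation does cool, but it spends water, and the rate of delivery can be limiting even when the stock is not. Over days, a modest shortfall accumulates into severe drying.

Your cabinet already imposes a vapour pressure deficit of about 3.3 kPa, well over twice that of equally humid air at 28°C. Deeper tubs add nothing for roots that are already covered, and drier air would increase the demand on them. You would probably lose more seedlings, and might discard useful lines as hopelessly heat sensitive.

I would move the humidity upwards. Young rice heated for days can suffer fatal shoot dehydration with its roots in solution, and near-saturated air improves survival despite the lost cooling, probably through reduced water loss. The evidence comes from a narrow range of material, so establish the size of the benefit in yours. Pilot three and four days at both 60% and near saturation, logging leaf temperature and relative water content. Then choose a duration that gives partial survival, and screen every line at both humidities. Lines whose lead fades in humid air probably owe it to water retention, while those that stay ahead are candidates for other tolerance mechanisms.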